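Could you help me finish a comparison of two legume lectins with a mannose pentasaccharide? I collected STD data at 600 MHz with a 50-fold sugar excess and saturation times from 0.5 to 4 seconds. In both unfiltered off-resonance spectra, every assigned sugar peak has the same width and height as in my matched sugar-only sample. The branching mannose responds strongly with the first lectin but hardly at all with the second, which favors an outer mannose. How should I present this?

Go ahead and calculate a percentage epitope map for each lectin. A weak response would be misleading if binding had selectively broadened that residue until its STD could not be measured. Your peaks keep their free-sugar widths and heights with both proteins, so the branching mannose is fully observable and its low value can be used.

1. For each resolved proton and saturation time, calculate STD = (I_off − I_on)/I_off.
2. Fit the build-up to STD(t) = STD_max × (1 − exp(−k_sat × t)). Take STD_max × k_sat as the initial slope, which reduces bias from differences in longitudinal relaxation.
3. Within each lectin's dataset, divide by the largest slope and multiply by 100.
4. Draw the two maps side by side on one color scale, and identify any overlapping peaks that cannot be attributed to a single proton.

You can report that the branching mannose makes close contact with the first lectin, while the second mainly contacts the outer mannose. Any residue without STD can be labeled "no contact detected". The percentages describe relative contact within each complex, so do not use them to rank affinities.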